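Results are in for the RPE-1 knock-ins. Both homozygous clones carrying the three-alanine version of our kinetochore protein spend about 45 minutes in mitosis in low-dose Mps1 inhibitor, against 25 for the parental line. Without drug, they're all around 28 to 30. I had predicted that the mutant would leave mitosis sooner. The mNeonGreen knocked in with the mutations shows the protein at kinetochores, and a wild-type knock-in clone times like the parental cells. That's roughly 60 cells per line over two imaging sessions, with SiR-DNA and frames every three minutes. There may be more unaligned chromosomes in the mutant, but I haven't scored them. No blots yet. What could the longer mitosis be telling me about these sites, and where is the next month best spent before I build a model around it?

My best bet is that the mutant has a mild attachment or congression defect that partial Mps1 inhibition exposes. Mps1 promotes alignment as well as checkpoint signaling, so at low dose, enough checkpoint can remain to delay cells with poor attachments. Slower checkpoint silencing is the main alternative, though it explains the normal untreated timing less well. Two concordant clones and a normal wild-type knock-in make the effect credible.

- In week one, score your existing movies blind, splitting mitosis into nuclear envelope breakdown to alignment, and alignment to anaphase. A longer first interval points to attachment, and a longer second suggests silencing or subtly faulty attachments. Also blot and quantify kinetochore mNeonGreen against the wild-type knock-in, since reduced protein could explain either.
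- In week two, repeat with a short inhibitor titration, keeping SiR-DNA low, and stain for Mad1. A few bright kinetochores on unaligned chromosomes would support an attachment problem.
- In week three, test your original prediction by timing arrest in 3.3 µM nocodazole with low-dose inhibitor. This removes attachment differences, so earlier exit would reveal a weaker checkpoint, while later exit would favor impaired silencing.
- In week four, follow the stronger lead, using monastrol washout and cold-stable microtubules for attachment, or kinetochore phosphatase recruitment for silencing.

Hold off on a phosphorylation model until you have evidence that the sites are modified in mitosis, because alanines can also disrupt binding directly. If the delay becomes central to your model, confirm it in an untagged mutant, since the wild-type knock-in cannot exclude the less likely possibility that mNeonGreen matters only on the mutant protein.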